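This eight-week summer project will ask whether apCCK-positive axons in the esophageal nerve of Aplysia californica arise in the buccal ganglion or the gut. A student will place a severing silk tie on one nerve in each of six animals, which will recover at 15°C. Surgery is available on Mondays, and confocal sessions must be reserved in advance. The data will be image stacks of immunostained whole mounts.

**Timing.** Animals operated on Monday will be fixed on Thursday. The three-day interval will not be shortened, since bench experience suggests that Tuesday would show nothing and Wednesday would be unreliable. Overnight fixation, 4-7 days in primary antibody and 2-3 days in secondary put confocal sessions about two weeks after surgery, plus time for washes.

**Measurement.** Each animal's untied nerve will be processed alongside the tied one and imaged at identical settings. Mean pixel intensity on each side of the tie will be divided by that of the matching untied region, giving two ratios per animal.

**Primary outcome.** The analysis will test for reduced staining. We expect a ganglion-side ratio below one and a gut-side ratio near one. Accumulation at the knot will not be required for success, because scoring only accumulation would miss this signal.

**Interpretation.** Loss confined to the ganglion side will support a peripheral origin for most, though not necessarily all, stained axons. The remaining weeks will go to gutward biocytin backfills and apCCK staining in several preparations.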